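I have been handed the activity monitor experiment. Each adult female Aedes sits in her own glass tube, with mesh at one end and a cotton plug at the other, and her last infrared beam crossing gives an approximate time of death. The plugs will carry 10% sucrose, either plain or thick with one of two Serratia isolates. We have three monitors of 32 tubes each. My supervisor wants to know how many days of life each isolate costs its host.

When a dense bacterial suspension is a mosquito's only drink, her time of death reflects water restriction as well as infection. My plain-sucrose tubes cannot correct for that, since their plugs double as clean water. Nor will it cancel between isolates. Water may add a few days with a harsh strain and well over a week with a mild one.

So I need a second plug holding sterile water, changed daily and placed where nothing can wick across. Half the tubes of every treatment, controls included, will get one, and the rest will stay without for comparison. I will spread one cohort across the monitors, renew all sugar together, and give exposed females no clean sugar.

Water might also cut bacterial intake, so I will plate about six guts per group from spare tubes at 24 to 48 hours, and again later.

Then I will subtract median survival without water from that with it and test the isolate-by-water interaction, allowing for monitor. Evidence on the size is thin, so my paired tubes must supply it.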